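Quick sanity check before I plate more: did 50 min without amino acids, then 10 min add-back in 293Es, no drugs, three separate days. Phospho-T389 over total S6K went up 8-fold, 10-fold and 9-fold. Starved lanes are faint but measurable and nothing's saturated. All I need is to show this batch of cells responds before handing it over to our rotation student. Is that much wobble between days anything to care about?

No, 8-, 10- and 9-fold on separate days is very good agreement for a western. Small differences in background subtraction on a faint starved band could account for that much spread alone.

Your cells respond, so go ahead and plate them. Give the student one of the blots and the passage number as a reference.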